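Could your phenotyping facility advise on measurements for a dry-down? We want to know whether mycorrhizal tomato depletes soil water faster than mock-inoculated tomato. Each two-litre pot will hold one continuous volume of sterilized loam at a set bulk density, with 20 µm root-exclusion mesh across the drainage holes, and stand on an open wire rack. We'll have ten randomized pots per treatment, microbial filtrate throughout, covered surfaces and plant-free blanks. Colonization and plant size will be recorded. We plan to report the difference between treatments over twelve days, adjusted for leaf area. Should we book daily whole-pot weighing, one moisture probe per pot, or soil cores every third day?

Two litres of loam hold roughly 300 to 400 mL of plant-available water, and a young tomato might use 30 to 100 mL a day. A 10% treatment difference would therefore amount to 3 to 10 g daily, accumulating to tens of grams. A balance reading to 1 g or better can resolve that on a pot of about 3 kg, so variation among your ten plants per treatment should limit precision more than the instrument does.

A probe uncertainty of two percentage points in volumetric water content corresponds to 40 mL across the pot, comparable to the accumulated effect. Probes track changes better than that, but each samples only part of the soil, and mycorrhizal colonization could alter where roots draw water. Cores have the same sampling problem and give just four time points. Four cores of 25 mL would also remove 5% of the soil while cutting roots and hyphae.

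Weighing requires that mass loss represent water taken from the pot by the plant. Hyphae can cross 20 µm mesh, but beneath an open rack they meet only air, so there is no outside reservoir to tap. With one continuous soil volume, there is also no separate compartment whose water needs tracking. Covers suppress evaporation, and the blanks measure what remains, including loss through the drainage holes. Plant growth retains some water on the balance, but usually only a few percent of what is transpired, and the difference between treatments will be smaller still. The filtrate limits differences in other microbes, while your leaf area adjustment addresses the possibility that mycorrhizal plants are simply larger.

At these rates, the pots may exhaust their available water before day twelve, making final totals similar even if one treatment dried sooner. Daily readings capture that difference in the depletion curves, which sampling every third day could miss. Book daily whole-pot weighing, which answers your question with the design as it stands.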